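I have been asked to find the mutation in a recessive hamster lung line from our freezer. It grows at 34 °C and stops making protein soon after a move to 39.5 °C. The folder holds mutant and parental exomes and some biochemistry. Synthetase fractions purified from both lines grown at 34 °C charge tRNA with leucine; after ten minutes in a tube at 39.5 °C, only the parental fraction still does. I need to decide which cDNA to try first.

The activity disappears when the purified fraction is warmed in a tube. That tells me that the mutant makes a working enzyme and that heat damages it directly.

With only a growth phenotype, I would have to allow for complete loss of a gene that cells need only when hot. I would then keep truncations and refuse to mark genes down for being dispensable at 37 °C. Here, however, the activity is present in cool cells, it is demonstrably heat-labile, and translation needs it at every temperature. Its loss also explains the halt in protein synthesis. The usual search for a destabilizing change in an essential gene fits, so I will follow it.

1. I will subtract the parental variants and retain homozygous or hemizygous calls, because the trait is recessive.

2. I will look for missense changes and small in-frame indels, starting with the cytoplasmic leucyl-tRNA synthetase. A cell with no functional copy of that gene could not grow at 34 °C.

3. I will rank the changes by conservation and likely effect on folding. If the gene shows nothing, I will check exon coverage and look for two different heterozygous changes before considering its binding partners.

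4. I will confirm the leading variant by Sanger sequencing of both lines.

5. I will introduce wild-type cDNA, mutant cDNA and empty vector at 34 °C, then shift the cultures and measure growth and protein synthesis. Expression should be modest and matched, since an excess of a fragile enzyme can mask its defect.

6. I will repeat the warming assay on material from the rescued cells, where leucine charging should now survive.

If only the wild-type construct rescues, I can assign the mutation. My first order will be that one synthetase cDNA.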